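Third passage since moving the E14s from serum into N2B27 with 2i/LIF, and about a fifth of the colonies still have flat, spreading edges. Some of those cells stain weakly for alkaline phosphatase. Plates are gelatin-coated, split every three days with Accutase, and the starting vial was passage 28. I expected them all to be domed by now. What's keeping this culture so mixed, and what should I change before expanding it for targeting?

Most likely the culture is still adapting. Serum-grown E14s contain partly differentiated cells, and some flat edges at passage three are common. Weak alkaline phosphatase staining fits that carryover, which often clears by passage five or six. Passage 28 alone wouldn't worry me.

I'd enrich for the good colonies at the next split. Domes attach loosely, so tap or gently pipette them off after brief Accutase, leaving the flat cells behind. Finish dissociating to single cells, spin out the enzyme, and replate at about 10,000 to 20,000 cells per cm². Feed daily and split every two to three days, before the colonies get large or merge.

The next suspect is weak medium. Make a small fresh batch with 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/ml LIF from trusted aliquots, keep it cold and dark, and use it within a week. Also drop any serum used for quenching or attachment, since even a little encourages spreading. If attachment then suffers, use polyornithine and laminin, although colonies naturally look flatter on it.

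To tell these apart, grow unselected sister wells in current and fresh medium for two passages. Improvement in both suggests adaptation, while improvement only in fresh medium implicates the bottle. Stain for Oct4 and Nanog too. Flat cells that retain both are probably just spreading, whereas negative ones have differentiated.

If the flat fraction persists or grows, consider an abnormal subpopulation. Thaw an earlier vial, or pick six to twelve domed colonies and expand them separately.

Before targeting, test for mycoplasma and count at least 20 metaphase spreads, looking for roughly 80% or more with 40 chromosomes. Good morphology doesn't exclude aneuploidy, particularly trisomy 8 or 11. Freeze a bank of the validated cells and target soon afterwards, because prolonged 2i culture can erode imprints, which matters especially if you want germline transmission.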